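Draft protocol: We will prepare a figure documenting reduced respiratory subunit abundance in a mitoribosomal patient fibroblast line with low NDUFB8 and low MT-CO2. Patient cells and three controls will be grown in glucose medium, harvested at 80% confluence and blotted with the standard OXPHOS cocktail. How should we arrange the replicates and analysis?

Comments: Each complex is represented by a single protein. Such shortcuts give false reassurance when the chosen piece survives the loss of its partners. MT-CO2 can do this in mitoribosomal fibroblasts, staying normal while complex IV is deficient.

However, that mistake begins with a preserved band, and yours is low. A reproducible fall in MT-CO2 is enough to report reduced abundance, which is all the figure claims. Replicate the cocktail blot as usual.

1. Harvest three independent cultures of each line at matched passages.
2. Run every patient sample beside all three controls.
3. Normalise unsaturated bands to total protein, and plot each harvest separately.
4. Report reduced complex IV abundance if MT-CO2 consistently lies below the control range.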